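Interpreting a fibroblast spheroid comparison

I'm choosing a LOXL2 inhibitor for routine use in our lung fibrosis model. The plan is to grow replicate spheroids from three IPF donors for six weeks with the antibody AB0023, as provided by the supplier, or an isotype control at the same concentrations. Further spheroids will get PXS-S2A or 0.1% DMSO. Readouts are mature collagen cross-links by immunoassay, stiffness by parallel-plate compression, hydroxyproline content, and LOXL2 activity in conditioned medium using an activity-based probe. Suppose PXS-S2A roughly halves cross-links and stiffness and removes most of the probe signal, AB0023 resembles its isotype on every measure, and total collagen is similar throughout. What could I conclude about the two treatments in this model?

The readouts follow a causal chain. LOXL2 oxidises lysine and hydroxylysine residues in collagen, the resulting aldehydes go on to form mature cross-links, and those cross-links stiffen the matrix. PXS-S2A reduces the enzyme signal, the cross-links and the stiffness relative to DMSO. Because hydroxyproline is unchanged, the softening is best explained by less cross-linking of a similar amount of collagen.

AB0023 fails at the first link, since the probe finds as much active LOXL2 as with the isotype. The PXS-S2A arm shows that the probe can detect inhibition and that the spheroids can respond, so this is an informative negative result.

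Could the antibody simply have gone off? It would need to have lost most of its binding activity, and purified IgG is generally stable when stored as directed and replenished with medium changes. Nothing here suggests mishandling. Nor do you need spoilage to explain the result, because AB0023 binds outside the catalytic domain and can occupy LOXL2 without shutting down catalysis, whereas PXS-S2A acts at the active site. Your decision also concerns the antibody as supplied, which is exactly what you will have tested, so this possibility would not alter the choice.

You could conclude that, in spheroids from these three donors and at the concentrations used, PXS-S2A inhibits LOXL2 and roughly halves mature cross-links and stiffness without reducing collagen accumulation. AB0023 gives no detectable enzyme inhibition or matrix effect, so its failure is no evidence against a role for LOXL2. PXS-S2A is the one to choose for routine use in this model.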